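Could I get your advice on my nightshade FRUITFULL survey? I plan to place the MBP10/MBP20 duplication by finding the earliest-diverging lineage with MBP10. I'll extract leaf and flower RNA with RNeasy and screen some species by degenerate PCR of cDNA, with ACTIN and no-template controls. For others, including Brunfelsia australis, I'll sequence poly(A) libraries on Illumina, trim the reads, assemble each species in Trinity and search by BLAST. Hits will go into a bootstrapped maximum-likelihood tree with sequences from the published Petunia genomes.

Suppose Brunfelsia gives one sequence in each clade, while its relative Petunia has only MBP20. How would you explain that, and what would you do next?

My first thought is that the date would rest on one assembled transcript, so I want to know how easily a false one could arise. With roughly 30 million reads, a modestly expressed gene might contribute 300. Index misassignment at roughly 0.1–1% would pass only a few of those to another library, whereas assembling about 750 coding bases takes dozens. A highly expressed donor or a physical mix-up could supply enough, but the sequence would then be almost identical to another species' gene. A distinct sequence branching near the base of MBP10 would make contamination unlikely.

Could Trinity invent it? Its 25-base k-mers can join paralogues across the conserved MADS box, but the remaining several hundred bases are much more divergent. A chimera of other genes would not acquire MBP10-specific substitutions along its length. Likewise, a recent Brunfelsia duplication would give two sister sequences, rather than one in each clade.

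I also wonder whether Petunia's absence is real. Missing a weakly expressed gene in cDNA is easy, even when ACTIN amplifies, but missing the same locus in independent genome assemblies is much less likely. An annotation gap is quickly checked by searching the genomic DNA.

I would therefore conclude that the duplication preceded the split between Brunfelsia and Petunia, and that Petunia's lineage subsequently lost MBP10. Because both belong to Petunieae, sharing the two copies with tomato also puts the duplication before those lineages separated. Next, I would check read coverage and branch support, confirm Brunfelsia MBP10 by specific PCR and Sanger sequencing from fresh material, and search the corresponding Petunia region for a remnant or deletion. I would then examine Calibrachoa and Fabiana to place the loss, and earlier-diverging lineages such as Schizanthus to bound the duplication. I would use genomic data there, since Brunfelsia gives only a minimum age and missing transcripts cannot establish absence.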